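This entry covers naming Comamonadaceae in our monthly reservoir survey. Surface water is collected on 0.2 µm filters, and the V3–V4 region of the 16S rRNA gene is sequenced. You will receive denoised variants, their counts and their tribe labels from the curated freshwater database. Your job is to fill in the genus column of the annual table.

These labels come from matching fragments to previously aligned references, whose small alignment errors can outweigh the few differences between genera.

1. Gather references spanning each tribe, plus cultured members of every neighbouring genus, since absent genera cannot expose misplacements.
2. Delete gaps and realign references alongside variants with MAFFT, because a fixed alignment keeps its mistakes.
3. Build trees before and after trimming to V3–V4, because groups that depend on length are unreliable.
4. Enter genera only for stable placements, and otherwise give family and tribe. Lhab-A2 alone is insufficient, as it apparently mixes *Limnohabitans* with *Polaromonas* relatives.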